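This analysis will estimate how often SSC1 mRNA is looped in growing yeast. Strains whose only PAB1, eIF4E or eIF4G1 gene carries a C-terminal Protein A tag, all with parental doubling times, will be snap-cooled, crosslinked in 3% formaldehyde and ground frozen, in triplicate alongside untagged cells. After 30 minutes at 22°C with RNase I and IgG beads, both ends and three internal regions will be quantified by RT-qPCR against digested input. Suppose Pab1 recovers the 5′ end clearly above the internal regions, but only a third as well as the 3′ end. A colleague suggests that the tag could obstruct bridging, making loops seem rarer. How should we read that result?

We will read this result as evidence that SSC1 mRNA forms closed loops, with roughly a third of the Pab1-bound molecules captured in that state. The tag is unlikely to explain the shortfall at the 5′ end.

Pab1 binds the poly(A) tail directly, so its recovery of the 3′ end sets the reference. Once RNase I has cut the body of the message, the 5′ end should come down only if proteins connect it to Pab1. Incomplete digestion would give a signal that declines with distance from the tail, which would not put the 5′ end above the internal regions.

For the tag to make loops seem rarer, it would have to interfere with Pab1 binding to eIF4G. That contact is made through RRM2, in the N-terminal part of Pab1. The tag sits at the other end, beyond two more RRMs, a flexible linker and the C-terminal domain. Parental growth with no untagged copy also shows that the protein does its essential work, although growth alone is an insensitive test of bridging. Together, these give us little reason to expect obstruction. The eIF4E and eIF4G1 strains already provide the reciprocal measurement with untagged Pab1, and we expect them to show strong 5′ recovery and a smaller 3′ peak above the internal regions.

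For each replicate, we will express recovery relative to digested input, subtract the untagged background, and report the ratio of the distant end to the directly bound end alongside the internal baseline. Recovering the distant end requires more contacts to survive crosslinking and washing, so one third is a rough and probably conservative estimate of the looped fraction. We will proceed with the strains as they are and conclude that a substantial share of Pab1-bound SSC1 mRNA is looped during growth.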